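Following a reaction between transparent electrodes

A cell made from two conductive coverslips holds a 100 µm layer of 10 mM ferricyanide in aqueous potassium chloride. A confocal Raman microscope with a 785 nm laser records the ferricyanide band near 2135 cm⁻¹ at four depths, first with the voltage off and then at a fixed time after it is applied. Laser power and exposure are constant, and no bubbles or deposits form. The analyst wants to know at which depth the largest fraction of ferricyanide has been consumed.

Compare the off/on ratios of the band directly. Subtract the baseline, integrate the same spectral window each time, and calculate the fraction consumed at each depth as 1 − I_on/I_off. Repeat the measurement from the same starting composition to obtain error bars. The depth with the largest fraction is the most depleted, provided that the differences exceed the scatter.

Such ratios become misleading when the voltage also changes the refractive index along the light path. A switching liquid crystal does this, shifting and distorting the focus by an amount that depends on depth. Each of its spectra must therefore be divided by one of its own polarisation-insensitive bands before depths are compared.

Here the light travels through a dilute aqueous solution. There is no aligned, birefringent phase to switch, and converting so little solute barely alters the index. Collection may be less efficient deeper in the cell, but that loss is the same with the voltage off and on, so it cancels in each ratio. The ordinary calculation answers the question.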